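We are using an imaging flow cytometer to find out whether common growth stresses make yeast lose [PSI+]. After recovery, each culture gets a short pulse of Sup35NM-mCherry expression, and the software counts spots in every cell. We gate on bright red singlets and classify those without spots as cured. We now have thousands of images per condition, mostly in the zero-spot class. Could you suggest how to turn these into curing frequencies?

Treat the zero-spot cells as undetermined. With Sup35NM-mCherry, cells that retain [PSI+] usually look diffuse too, probably because cleaved fragments remain soluble and fluorescent. Gating on brightness or collecting more events cannot remove that error.

Rerun with Sup35NM-GFP, or Sup35NM-TagRFP-T to keep a red reporter. Include unstressed [PSI+] and [psi-][pin-] cultures with identical constructs, induction and gates. Choose the shortest pulse that gives clear spots in the positive, and estimate curing against both controls only once the cytometer detects those spots. Confirm representative clones by semi-denaturing agarose electrophoresis for SDS-resistant Sup35.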